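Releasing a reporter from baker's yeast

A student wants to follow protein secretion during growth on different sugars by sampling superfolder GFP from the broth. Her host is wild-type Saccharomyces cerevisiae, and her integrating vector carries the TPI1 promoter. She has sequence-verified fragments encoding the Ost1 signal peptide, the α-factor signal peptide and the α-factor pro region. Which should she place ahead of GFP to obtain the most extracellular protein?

She should use Ost1 alone, keeping its cleavage site intact. For this GFP, the pro region chiefly assists posttranslational entry into the endoplasmic reticulum, assistance that cotranslational Ost1 makes unnecessary. Combining them hastens export from that compartment and works well in Pichia pastoris, but in her yeast it lowers yield, with more GFP sent to the vacuole by the receptor Vps10. Experience varies between laboratories and proteins, even fluorescent ones. She can check by immunoblotting medium and cells for amount and product size with Ost1 alone, Ost1 plus pro and the complete α-factor leader.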